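Materials with the same name can differ in ways that decide a result. Premixed plant growth medium, for example, can contain citrate, a metal binder absent from the standard recipe. A mutant may look short of zinc on that premix yet normal on homemade medium. Repeating the experiment with the same packet only repeats the difference, so a finding that depends on the source passes for a fixed property of the specimen.

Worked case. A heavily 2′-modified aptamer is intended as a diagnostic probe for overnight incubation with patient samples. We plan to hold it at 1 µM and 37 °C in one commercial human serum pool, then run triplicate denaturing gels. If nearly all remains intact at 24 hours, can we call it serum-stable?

The pool corresponds to the packet of medium, and its unspecified nuclease activity to the citrate. A mild pool would flatter the probe in all three replicates, although a patient's serum might destroy it and give a falsely low reading. Unlike plant medium, serum cannot be rebuilt from salts, so its variation must be sampled.

We could claim stability only in that pool, because a modified aptamer's half-life can differ more than tenfold between human sera. Test at least three independent sera, kept separate and not heat-inactivated, sampling from 5 minutes to 24 hours. Run a clinically validated aptamer of similar chemistry alongside. Proceed if the probe matches or outlasts it in the most reactive serum and survives the intended incubation.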